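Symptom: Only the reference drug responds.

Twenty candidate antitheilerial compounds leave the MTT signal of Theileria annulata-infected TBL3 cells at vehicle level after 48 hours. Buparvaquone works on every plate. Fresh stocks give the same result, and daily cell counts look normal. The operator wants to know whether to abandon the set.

Count parasite nuclei per host cell for all twenty before discarding any. MTT and cell counts both follow the host, which may grow normally for days despite parasite loss rivaling that from buparvaquone.

Stain treated and control cultures with DAPI and anti-H3K18me1, and score at least 50 cells per condition in three experiments. Reduction equals 1 − (treated mean / vehicle mean). Keep compounds whose counts fall more than three control standard deviations below vehicle, even if growth is untouched. Until then, their antiparasitic activity remains unknown.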